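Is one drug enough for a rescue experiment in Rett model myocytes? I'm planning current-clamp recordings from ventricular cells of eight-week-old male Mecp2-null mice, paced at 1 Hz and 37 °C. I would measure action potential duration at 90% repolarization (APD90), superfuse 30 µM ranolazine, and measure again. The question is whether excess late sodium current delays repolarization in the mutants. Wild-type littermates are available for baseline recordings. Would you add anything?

Change the drug first. Under your conditions, 30 µM ranolazine prolongs APD90 in both Mecp2-null and wild-type myocytes. It does inhibit late sodium current in voltage clamp, so you could verify the block, see no rescue, and dismiss the current without good grounds.

People expect shortening because the drug removes an inward current, and because IKr, the potassium current it is known to block, is negligible in adult mouse ventricle. That argument deals with only one off-target. Effects on other currents might outweigh the late current block, although that explanation hasn't been tested.

Here is how I would run it.

1. Apply 10 µM eleclazine acutely, keeping your rate and temperature. It is more selective, and it shortens APD90 in this preparation.

2. Give the littermate cells the drug as well. Eleclazine shortens wild-type APD90, and the percentage can be similar to that in mutants. With only baseline recordings from wild types, you could mistake an ordinary response for evidence of excess late current.

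3. Record each cell before and during exposure, and calculate 100 × (APD90 during exposure − baseline APD90) / baseline APD90. Do the same for vehicle-treated cells of each genotype over the same interval, because APD90 can drift during a recording. Compare drug with vehicle, and then compare the genotypes.

4. Repeat with a chemically unrelated selective late current blocker. A single compound cannot separate an effect on late current from an effect on another target, so require shortening with both before saying that the current contributes to APD90.

To learn whether the current is actually larger in mutants, measure it in both genotypes by sodium-selective voltage clamp, where ranolazine remains a good inhibitor. For the action potential recordings, put eleclazine on both mutant and littermate cells.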